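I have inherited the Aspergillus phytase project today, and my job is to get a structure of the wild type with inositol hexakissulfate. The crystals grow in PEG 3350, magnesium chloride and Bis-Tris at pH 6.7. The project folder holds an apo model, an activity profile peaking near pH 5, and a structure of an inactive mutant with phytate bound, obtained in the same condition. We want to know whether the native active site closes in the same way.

The natural first move is to put a few millimolar inhibitor into mother liquor, especially since phytate binds there. But that structure only tells me about phytate and a mutant. Phosphates can accept protons where sulfate esters stay charged, so the analogue may need nearby carboxylates protonated instead. Its potency could differ a hundredfold over 2.5 pH units, and the activity peak won't tell me where it is best.

First, I'll measure IC50 from pH 6.7 down to about 2.5, holding substrate constant and determining Km at each point. Assuming competition, Ki = IC50/(1 + [S]/Km). Occupancy at ligand concentration [L] is then at best [L]/([L] + Ki), since competing ions and packing can interfere.

Unless binding is already tight at 6.7, I'll transfer grown crystals to the most inhibitory pH they can stand. This is the decision that matters most, so I need fresh solution with enough buffer to overwhelm both carryover and the ligand. If the answer is pH 3.0, I'll start with 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, for 10–25 minutes at 16 °C. I want the ligand close to its solubility limit, and I can warm a 30 mM stock to 42 °C to dissolve it.

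For cryoprotection I'll raise PEG to 22% and glycerol to 30% and change nothing else, because a dip in the old liquor could release the ligand. If diffraction deteriorates, I'll shorten the soak or lower the pH in stages.

In the omit map I need the entire molecule, with the axial sulfate fixing its orientation. A single tetrahedral peak probably means free phosphate or sulfate. An empty site sends me back to pH before longer soaks or cocrystallization.

The support for this recipe is narrow, so my own inhibition data take priority. I'm also removing magnesium, so success wouldn't prove that pH alone was responsible.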